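One part driver vector to a thousand parts amplifier lights up scattered mouse hippocampal neurons. Cerebellar Purkinje cells need nearer one in thirty, and can otherwise stay dark despite being infected, probably because their switching threshold differs.

Similarly, a modest pressure gradient slows contractions in short rat lymph vessels but seldom in long ones, probably because their greater resistance leaves too little shear. Both systems can respond, but look incapable under an input that suffices elsewhere.

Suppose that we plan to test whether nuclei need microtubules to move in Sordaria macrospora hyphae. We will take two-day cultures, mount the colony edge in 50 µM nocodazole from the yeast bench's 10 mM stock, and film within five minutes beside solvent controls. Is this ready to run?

The yeast dose corresponds to the hippocampal ratio, and Sordaria may be the more demanding cell. If its microtubules survive, moving nuclei could be misread as independent of them.

In the related fungus Podospora, bundles can persist at 175 µM, and immediate loss can require about 350 µM. That is unexplained, and results differ among labs, so for Sordaria it is a suspicion to test.

1. Prepare a 33 mM stock, since the 10 mM one would give 3.5% DMSO at 350 µM.
2. Mount hyphae with fluorescent tubulin in roughly twofold steps from 30 to 350 µM, watching for crystals.
3. Score movement at the lowest dose that clears bundles within five minutes, with DMSO-matched controls.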